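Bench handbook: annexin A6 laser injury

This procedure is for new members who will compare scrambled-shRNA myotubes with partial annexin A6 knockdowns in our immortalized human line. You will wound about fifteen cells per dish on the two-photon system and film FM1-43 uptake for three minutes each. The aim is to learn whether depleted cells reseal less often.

1. Map targets and unwounded neighbors on gridded dishes in both groups, so absences are traceable.
2. Report traces as repaired, unrepaired or undetermined. Expect about half of knockdown traces to be undetermined, so clear failures alone may understate the effect.
3. Count missing cells one hour after wounding, because most knockdowns detach while few controls do. Labs get differing results, so verify this here.
4. Check neighbors and stain for viability, since detachment doesn't prove failed repair.
5. When traces are ambiguous, report loss and viability too, unless neighbors detach or dead cells remain.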